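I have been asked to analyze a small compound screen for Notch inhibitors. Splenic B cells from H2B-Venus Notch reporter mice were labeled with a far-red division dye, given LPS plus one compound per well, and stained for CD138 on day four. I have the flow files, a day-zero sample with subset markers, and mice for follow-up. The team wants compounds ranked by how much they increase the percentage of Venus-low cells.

A compound that merely promotes plasmablast formation could top this ranking. Correcting for proliferation will not prevent that, because Venus reflects more than signaling and dilution. At equal division number, cells with more CD138 are more often Venus-low.

I will therefore gate one dye peak, split it into CD138 bins, and compare each compound with vehicle within each bin, repeating across peaks. If an effect disappears, altered differentiation could explain it, although Notch involvement remains possible.

The input matters too. About half of marginal zone cells start out dim despite high Hes1, and these appear more primed to differentiate. Anything favoring their offspring would look like an inhibitor. I will gate the day-zero marginal zone histogram at its valley, record the dim percentage, and retest hits on separately sorted bright and dim founders.

Before calling anything a Notch inhibitor, I want Hes1 and Dtx1 measured in both Venus fractions, bearing in mind that other pathways regulate them too. The link with differentiation is correlative and comes from one mouse line, so my vehicle wells must tell me how large it is here.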